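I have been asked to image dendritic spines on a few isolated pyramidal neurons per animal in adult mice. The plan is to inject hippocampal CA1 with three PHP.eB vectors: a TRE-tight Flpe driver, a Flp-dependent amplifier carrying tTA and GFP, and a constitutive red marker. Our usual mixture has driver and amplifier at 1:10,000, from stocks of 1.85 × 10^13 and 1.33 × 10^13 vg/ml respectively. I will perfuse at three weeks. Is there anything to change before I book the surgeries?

A hasty decision to add much more driver would crowd the field and leave me assigning spines to the wrong neurons. A very dilute driver becomes a concern when the recipe moves to another region. Purkinje cells, for instance, need about 1:30, or 30–300 times more driver, to match the labelled fraction in CA1. My target is CA1 itself, where 1:10,000–1:1,000 labels up to about a tenth of infected cells, and my capsid, driver and timing all fit that range. Since I want only a few neurons, I will keep 1:10,000 and book the surgeries.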